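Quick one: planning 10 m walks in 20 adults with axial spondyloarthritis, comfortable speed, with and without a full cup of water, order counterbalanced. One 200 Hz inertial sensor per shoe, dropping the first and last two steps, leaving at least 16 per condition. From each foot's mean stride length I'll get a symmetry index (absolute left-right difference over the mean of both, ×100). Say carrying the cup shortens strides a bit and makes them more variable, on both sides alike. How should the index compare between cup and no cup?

My first instinct is that a change affecting both sides alike should leave symmetry alone. Shortening by itself does little, since scaling both strides by the same factor cancels in the ratio. But the index takes an absolute difference between two means, each from only about eight strides. Random differences in either direction count as positive, so even a perfectly symmetric walker scores above zero, and that floor rises with variability.

How much does this matter? On a straight path both feet cover essentially the same distance, so their true mean stride lengths are almost equal, even in someone who limps. There is little real asymmetry to swamp the noise, and the index will mostly reflect where the walk was trimmed and sensor error. If I treated the feet as independent, raising stride variability from 3% to 4% would lift the expected index from roughly 1.2 to 1.6.

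That overstates it, though, because left and right strides share steps, so most real variation cancels, leaving mainly the steps at either end. Allowing for that, I get a rough rise nearer 0.1 percentage point, or more if the sensors' stride estimates also become noisier. A fixed calibration mismatch between the shoes would mute the rise, while shorter strides would add a little wherever the error is fixed in centimetres.

So I expect the index to be slightly higher on average with the cup, without any real increase in asymmetry, although the rise may well be too small to detect in 20 people. I wouldn't read it as the cup making gait lopsided. I would report the signed left-right difference, which should not shift, alongside stride variability, and collect more passes with equal stride counts per condition. To test asymmetry itself, I would use swing or stance time, which can truly differ between the legs.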